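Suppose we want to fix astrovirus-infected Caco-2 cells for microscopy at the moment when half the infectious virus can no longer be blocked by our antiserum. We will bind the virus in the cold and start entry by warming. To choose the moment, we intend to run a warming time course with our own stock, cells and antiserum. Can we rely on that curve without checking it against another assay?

Yes. Provided that almost no foci survive antiserum at time zero and your warmed samples fall on both sides of half-escape, that curve gives the interval you want. A borrowed number may not. For one human astrovirus in Caco-2 cells, genome release is half done at roughly 45 minutes, yet half-escape takes about an hour with one monoclonal and two with one serum. Uptake physically precedes genome release, so your curve does not tell you when particles went inside. We will fix at our interpolated midpoint and caption the images "time of half-escape."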